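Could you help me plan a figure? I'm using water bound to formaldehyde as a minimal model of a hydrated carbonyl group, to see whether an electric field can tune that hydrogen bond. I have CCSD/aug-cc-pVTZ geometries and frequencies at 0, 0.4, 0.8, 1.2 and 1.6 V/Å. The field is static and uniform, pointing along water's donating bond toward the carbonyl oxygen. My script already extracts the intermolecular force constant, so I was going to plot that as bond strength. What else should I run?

Make binding energy the main curve. Your force constant describes how stiff the contact is near its minimum, which need not follow the energy required to separate the partners. Contact length is also unsafe, because it can level off while polarization keeps strengthening the bond.

1. Confirm that your runs disabled automatic reorientation and stayed in one conformer. Inspect the highest field carefully, since convergence can fail beyond about 1.5–2.5 V/Å.

2. Add the essential missing calculations. Optimize water and formaldehyde separately at every field, each with its dipole aligned. Both are polar, so field-free references would pass off substantial monomer stabilization as hydrogen bonding.

3. Obtain triple- and quadruple-zeta CCSD(T) energies for all three species. Extrapolate the correlation part as (64E₄ − 27E₃)/37 and add a well-converged Hartree–Fock energy.

4. Plot D(F) = E_water(F) + E_formaldehyde(F) − E_complex(F). A rise means stronger binding. Say in the caption that D includes monomer deformation and reorientation.

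5. Assign the donating O–H stretch by its displacements and add a panel showing Δν = ν(F) − ν(0). Include isolated water, whose stretches also respond to the field. An increasing red shift with O–H elongation is corroboration, whereas bending shifts have no dependable direction.

6. Plot Δν against D and let D decide any disagreement. Take particular care at 0.4 V/Å, because near 0.5 V/Å a red shift can accompany unchanged or slightly weaker binding. Qualitative agreement is more likely above that.

7. For the mechanism, run symmetry-adapted perturbation theory in the field. Validate its total against the coupled-cluster interaction energy with monomers frozen in their complex geometries and orientations, which differs from D. Expect electrostatics to provide about half or more of the attraction, with induction gaining share and dispersion losing it.

The evidence behind these trends is limited, so add fields around any upturn in D to find your own onset. It may not apply in solution.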